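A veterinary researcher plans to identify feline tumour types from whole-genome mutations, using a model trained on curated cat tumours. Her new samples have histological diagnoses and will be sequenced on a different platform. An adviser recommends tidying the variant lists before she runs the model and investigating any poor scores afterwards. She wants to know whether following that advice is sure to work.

**What happens if she uses the lists untouched?**

Classifiers trained on curated mutations lose substantial accuracy on unfiltered calls. The damage can be concentrated: with one attention network on one whole-genome pipeline, removing a single context-specific artefact recovers around four-fifths of it.

**Will cleaning the lists work?**

Yes, full quality filtering recovers the accuracy lost to failed calls, and it can beat removing the main artefact alone by about five percentage points. It does not guarantee a good score in cats on a new platform, where the four-fifths figure is untested. If filtered accuracy is poor, she should examine surviving artefacts, mutation burden and cohort differences.

**How should she investigate a collapse?**

She should seek a dominant class before assuming scattered noise. With the model and cats unchanged, she scores untouched lists, fully filtered lists, and untouched lists minus the failed calls of the substitution and context most enriched over training. If that closes most of the gap, she excludes them routinely. If not, she tries other classes and then relies on broad filtering. Either way, she predicts from fully filtered lists.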